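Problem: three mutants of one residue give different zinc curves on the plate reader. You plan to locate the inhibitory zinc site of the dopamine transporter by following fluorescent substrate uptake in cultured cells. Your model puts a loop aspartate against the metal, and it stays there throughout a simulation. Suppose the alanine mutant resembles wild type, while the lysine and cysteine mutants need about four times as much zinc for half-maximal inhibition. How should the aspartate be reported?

Diagnosis: the contact is unconfirmed. In the dopamine transporter in cultured cells, lysine and cysteine lower high-affinity zinc potency severalfold at a loop position that tolerates alanine and probably does not touch zinc. Your shifts therefore cannot show that the aspartate is a ligand, or that water stands in for it in the alanine mutant. A stable simulation does not validate the contact either, particularly in a long loop built without a template.

Action: the first three steps characterize the mutants, and the last two, which matter most, address the contact.

1. Measure each mutant's surface expression and uptake without zinc, so that you can recognize a damaged transporter.
2. Preincubate for 5 minutes with 0–10 mM zinc chloride, then add substrate. Run wild type and a mutant of a known ligand, such as H193K in the human protein, alongside.
3. Subtract the signal from wells containing a saturating transport blocker, normalize to zero zinc, and fit one or two components. Keep high-affinity inhibition separate from background inhibition, and record its IC50 and depth separately. The IC50 is not a binding constant.
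4. Because results differ between labs, check your residue in a zinc-bound experimental structure. A side-chain oxygen about 2–2.5 Å from zinc supports contact even when alanine does nothing. In the human transporter's cryo-EM structure, the ligands are D191, H193, H375 and E396, while D206 lies about 15 Å away.
5. Put alanine at other candidate positions, and pursue those that weaken or remove the high-affinity component.

Report the aspartate as sensitive to substitution, with contact unassigned. Unless the structure puts it within bonding distance, rebuild the loop from the experimental coordinates and fill your next plate with alanine mutants of the closer residues.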